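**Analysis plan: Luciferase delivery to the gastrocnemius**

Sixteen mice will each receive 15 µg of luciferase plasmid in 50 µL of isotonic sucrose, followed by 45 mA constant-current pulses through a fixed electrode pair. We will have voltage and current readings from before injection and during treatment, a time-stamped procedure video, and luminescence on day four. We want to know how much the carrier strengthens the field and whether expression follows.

The primary analysis requires pulsing immediately after injection, so the stimulator will be armed beforehand. Bolus size cannot guarantee a stronger field, because the conductance drop shrinks by roughly 40% in a minute and disappears by five, and waiting reduces expression. For each muscle, we will calculate G = I/V, estimate relative field as G_baseline/G_pulse and plot luminescence against that ratio and the filmed delay. Ratios of one or less will count as no gain. Late-pulsed muscles will be reported separately. Recovery rates are thinly documented, so our own readings will take precedence.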